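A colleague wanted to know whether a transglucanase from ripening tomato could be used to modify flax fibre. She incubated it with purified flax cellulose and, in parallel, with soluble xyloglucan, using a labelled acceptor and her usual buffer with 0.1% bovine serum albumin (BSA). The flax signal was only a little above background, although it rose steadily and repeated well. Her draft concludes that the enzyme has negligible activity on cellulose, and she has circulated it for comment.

The conclusion is premature, because an identical buffer need not treat the two donors equally. With only 0.1% BSA, fibres may trap the enzyme and restrict it to nearby chains. A steady, repeatable signal does nothing to exclude this.

The essential addition is a BSA series on flax and xyloglucan alike, covering 0, 0.1, 0.5, 1, 3, 5 and 10% (w/v), with a constant 20 µl per 20 mg of fibre. Near 3%, cellulose activity may be much higher and soluble activity almost unchanged. This behaviour is not established for enzymes generally, so she must measure her own gain.

She should also find out how much enzyme the flax holds back at each dose. After a humid overnight incubation lacking acceptor, she should elute for about six hours and assay on xyloglucan. Expressing that activity as a fraction of an identically treated, flax-free control gives recovery. Better recovery with more BSA would support trapping, without proving it.

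The revised draft should compare donors at the smallest dose giving almost full flax activity and specify that dose, the temperature and any fibre pretreatment.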